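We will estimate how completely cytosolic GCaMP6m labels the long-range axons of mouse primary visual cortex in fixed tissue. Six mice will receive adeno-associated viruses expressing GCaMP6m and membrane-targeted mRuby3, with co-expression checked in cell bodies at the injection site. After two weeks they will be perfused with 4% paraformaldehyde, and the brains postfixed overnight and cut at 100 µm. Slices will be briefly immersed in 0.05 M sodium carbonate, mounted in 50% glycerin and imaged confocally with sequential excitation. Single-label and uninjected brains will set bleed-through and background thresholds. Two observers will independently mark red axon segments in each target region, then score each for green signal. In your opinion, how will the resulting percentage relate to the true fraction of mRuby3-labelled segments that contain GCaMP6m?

The sodium carbonate dip is the step that stands out. At 0.05 M its pH is roughly 11, which deprotonates the GCaMP chromophore and brightens protein that would otherwise be dim in fixed tissue. This makes green fluorescence a better indicator of the protein's presence, with less dependence on the calcium state in which it was fixed.

The same solution reaches mRuby3, which defines the denominator, so it is reasonable to ask whether it changes which axons are counted. To distort the percentage, it would have to hide or reveal a substantial set of red segments that differ from the rest in their GCaMP6m content. That is unlikely here. mRuby3 has a pKa of roughly 5, so its chromophore is already almost fully in the fluorescent form at neutral pH, and a brief alkaline exposure should do little to a fixed, stable barrel protein. A modest change in brightness would also affect segments with and without GCaMP6m alike, altering the number sampled much more than the proportion. I would keep the step as written.

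The rest of the design supports the measurement. Membrane targeting makes thin axons visible, and marking them in red first avoids selecting them for green signal. Sequential excitation and the control brains deal with bleed-through and autofluorescence, while the cell-body check shows how much missing green is attributable to incomplete co-infection.

I therefore expect the percentage to be a good estimate of the true fraction, with any error tending to be on the low side because the finest segments may hold too little cytosolic protein to cross the threshold. Report it for each target region as the percentage of mRuby3-labelled segments with detectable GCaMP6m at two weeks, using the six mice as replicates and giving the somatic co-expression rate and observer agreement alongside it.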